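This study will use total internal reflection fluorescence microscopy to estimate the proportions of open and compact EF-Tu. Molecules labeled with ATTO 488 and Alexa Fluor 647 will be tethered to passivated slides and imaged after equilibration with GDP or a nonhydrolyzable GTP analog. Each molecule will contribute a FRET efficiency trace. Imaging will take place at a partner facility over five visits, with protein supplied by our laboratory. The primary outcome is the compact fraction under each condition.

The primary analysis will use protein labeled shortly before each visit, carried on ice in the dark, and never frozen. Sending one frozen batch would be simpler, but thawing can unpredictably produce molecules at E = 0.9–1, even after flash-freezing in 25% glycerol. Because the change is in the sample, a camera can record it just as a confocal detector would, and state assignment could score it as compact.

Fresh replicates with both nucleotides will establish references on this instrument. Each visit will begin with GDP, whose mostly open population makes excess high FRET easiest to see. Among molecules with both dyes active, we will calculate the fraction with mean efficiency above 0.9.

Frozen aliquots will serve only as backups and will be tested individually. Any sample exceeding the reference by more than the variation among fresh replicates will be replaced with newly labeled protein. We will not delete high-efficiency traces, since some are truly compact, or subtract a fixed amount, since the artifact's size is not established.

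Conclusions will require an analog-induced shift toward compact and at least three measurements from two purifications.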